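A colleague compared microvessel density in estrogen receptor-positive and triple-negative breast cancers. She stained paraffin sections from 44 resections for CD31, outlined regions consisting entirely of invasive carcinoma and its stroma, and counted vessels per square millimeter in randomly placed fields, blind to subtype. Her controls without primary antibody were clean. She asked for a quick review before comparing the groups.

Her approach is sound. CD31 can undercount when a comparison includes normal breast lobules, whose capillaries often stain for CD36 without detectable CD31 or von Willebrand factor. That calls for counting validated vessels positive for either CD36 or CD31, although laboratories disagree on the pattern, so check by co-staining if you ever add normal tissue. Every field here lies within invasive carcinoma, where vessels are mostly CD31-positive. She should keep her counts, calculate one density per patient, and compare the subtypes as planned.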